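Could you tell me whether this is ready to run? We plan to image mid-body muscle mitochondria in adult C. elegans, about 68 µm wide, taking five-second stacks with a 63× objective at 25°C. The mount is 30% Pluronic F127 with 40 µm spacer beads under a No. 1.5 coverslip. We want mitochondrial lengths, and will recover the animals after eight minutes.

Look at how the glass meets the animal, which you've left to a single bead size. Forces at a contact can change sharply with its geometry. In force microscopy, a cell's membrane tension signal can climb when a pyramidal tip withdraws, probably through dragging, yet hold or fall with a cylindrical one.

Your contact must supply friction, because gel alone won't hold adults. With this light squeeze, they may travel about 24 µm per stack, and you would mistake distorted mitochondria for long or broken ones.

Getting down to 1–2 µm takes flattening adults to half their diameter or slightly less. Mix uniform 30 µm polystyrene beads into the gel at 4°C, and within two minutes press the coverslip onto a single layer of them. Don't go much smaller, since 15 µm beads burst adults. Eight minutes is normally well tolerated. Experience varies between labs, so track a mid-body landmark at five-second intervals in several worms before collecting data.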